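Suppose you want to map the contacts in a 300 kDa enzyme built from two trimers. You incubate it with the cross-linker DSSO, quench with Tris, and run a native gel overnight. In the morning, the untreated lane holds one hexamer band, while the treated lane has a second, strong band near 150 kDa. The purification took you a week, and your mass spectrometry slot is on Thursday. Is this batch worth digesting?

Such a band can arise during electrophoresis itself, because a DSSO-treated complex may split in the gel while staying whole in the tube. Modified lysines may weaken a small interface without bridging it, although that explanation is untested and nobody knows how often this happens. So before discarding anything, run treated and untreated enzyme at similar concentrations through one size-exclusion column in physiological buffer, using a resin that separates 150, 300 and 600 kDa. If the peaks match, collect and digest the treated peak. If trimers appear there too, keep only well-resolved hexamer.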